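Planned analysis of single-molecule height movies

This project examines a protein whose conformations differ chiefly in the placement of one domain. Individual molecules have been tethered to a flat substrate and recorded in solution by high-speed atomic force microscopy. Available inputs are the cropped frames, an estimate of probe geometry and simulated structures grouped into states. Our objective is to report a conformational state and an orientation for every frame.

Each frame is assembled from successive lines, each catching the molecule in a slightly different pose. The resulting edge distortion can drive whole-image template fits toward incorrect states, even with known probe geometry and bounded tilt. We will therefore simulate acquisition with independent pose jitter per line, spanning the observed raggedness, and train a joint classifier and denoiser. States will be assigned first, and orientation will follow from fitting that state's central structure to the denoised frame. Because experimental validation remains sparse, we will compare populations with independent measurements.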